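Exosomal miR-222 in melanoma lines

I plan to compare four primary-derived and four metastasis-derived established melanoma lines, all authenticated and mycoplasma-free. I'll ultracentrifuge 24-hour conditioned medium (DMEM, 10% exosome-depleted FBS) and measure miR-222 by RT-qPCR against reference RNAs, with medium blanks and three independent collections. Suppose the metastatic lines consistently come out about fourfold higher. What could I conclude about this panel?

The measured quantity is miR-222 relative to reference RNAs in whatever sediments from the medium. As a rough estimate, ten million cells releasing hundreds to thousands of vesicles each per day would supply one to ten billion particles. Even at one miR-222 copy per thousand vesicles and 10% recovery, that leaves roughly 100,000 to a million copies, enough for RT-qPCR.

One competing source is serum, since depleted FBS retains some RNA and the assay is unlikely to distinguish bovine from human miR-222. However, every line receives the same medium, and the blanks measure its contribution. A blank five cycles later than the weakest sample represents about 3% of that signal, which would only reduce a fourfold ratio to about 3.9. Background would need to approach the sample signal, for either target or references, to change the reading.

The denominator could also differ. Normalization largely cancels differences in cell number and pellet recovery, so a wholly false result would require the references to be about fourfold scarcer per amount of pelleted RNA across the metastatic lines. A shared two-cycle shift in several references is unlikely, and their mutual agreement can be checked in the same data.

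Finally, ultracentrifugation collects other vesicles and some protein-bound RNA along with exosomes. Subconfluent cultures in 10% serum should neither exhaust the medium nor die extensively in 24 hours, so debris is unlikely to drive the difference, although the exact carrier remains unidentified.

With low blanks and stable references, the supported conclusion is that these four metastasis-derived lines yield exosome-enriched pellets with about fourfold higher relative miR-222 abundance than these four primary-derived lines. That is a sound description of the panel under these conditions. It does not by itself establish greater secretion per cell, selective packaging or a role in causing metastasis.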